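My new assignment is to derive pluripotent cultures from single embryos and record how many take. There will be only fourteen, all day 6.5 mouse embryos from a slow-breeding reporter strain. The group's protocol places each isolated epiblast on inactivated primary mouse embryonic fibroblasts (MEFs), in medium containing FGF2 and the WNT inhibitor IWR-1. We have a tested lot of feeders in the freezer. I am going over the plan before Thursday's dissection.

A hurried revision would throw out the MEFs and cut the FGF2, putting scarce embryos into conditions chosen for another species. I can see the temptation. When stage X chicken blastoderm is grown in FGF2 with WNT inhibitors, it mostly differentiates on primary MEFs. That job calls for the STO fibroblast line, IWR-1 together with XAV-939, and only about 4 ng/mL FGF2.

But my embryos are mice. Primary MEFs are a well-established support for mouse epiblast stem cells, and the behavior of chicken cells gives me no reason to abandon them. I will follow the group's protocol, including its FGF2 concentration.

On Wednesday I will plate the tested feeders on gelatin, and on Thursday I will confirm that they have formed an even layer. Each epiblast will go into a separate well. I will feed daily, passage the flat, compact outgrowths, and stain for OCT4 and SOX2. The efficiency I report will be the number of embryos yielding confirmed cultures divided by the number plated.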